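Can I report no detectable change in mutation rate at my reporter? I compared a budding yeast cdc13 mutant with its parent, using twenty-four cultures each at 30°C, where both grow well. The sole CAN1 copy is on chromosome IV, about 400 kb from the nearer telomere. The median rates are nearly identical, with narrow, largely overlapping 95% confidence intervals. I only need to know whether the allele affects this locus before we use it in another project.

Yes, that reading is sound. Good growth can conceal extra mutations in capping mutants when a reporter lies within roughly 90 kb of a chromosome end, because occasional long resection leaves it single-stranded. That boundary may vary with allele and arm, but at 400 kb your locus is far outside it, and an unchanged rate is what you would expect. Report both medians with their confidence intervals, give the temperature and reporter position, and state that you detected no difference at this locus. Then go ahead with your project.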